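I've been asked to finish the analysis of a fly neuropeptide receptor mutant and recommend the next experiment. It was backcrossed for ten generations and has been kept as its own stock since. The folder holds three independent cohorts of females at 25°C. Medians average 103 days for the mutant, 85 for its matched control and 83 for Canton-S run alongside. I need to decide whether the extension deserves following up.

My first question is whether the baseline is sick. Unnoticed Nora virus can shorten a control's life, so that a mutant with an ordinary lifespan looks exceptional. I would suspect that with a control near 50 days and a mutant near 75. Here the control reaches 85, a second wild type agrees, and the mutant exceeds the usual healthy range. A short-lived control doesn't explain this gap. I'll compare cohort medians by ANOVA with multiple-comparison correction and, if the difference holds, recommend genetic rescue.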